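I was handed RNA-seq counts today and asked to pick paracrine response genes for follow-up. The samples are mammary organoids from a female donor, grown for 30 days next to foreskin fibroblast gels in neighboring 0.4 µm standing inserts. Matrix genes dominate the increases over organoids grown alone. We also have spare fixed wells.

Whose RNA is this? Thirty days could let fibroblasts reach the other insert and cover the organoids, producing this very signature. Reports from different labs conflict, so I need to check here.

The fibroblasts are male. Before ranking anything, I'll examine RPS4Y1 and DDX3Y in every sample against source gels and unexposed organoids, then probe the fixed organoids, surfaces included, for Y chromosomes. I'll report the fraction affected and analyze with and without those wells. Until separation is verified, these are genes associated with co-culture, with contact not excluded.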